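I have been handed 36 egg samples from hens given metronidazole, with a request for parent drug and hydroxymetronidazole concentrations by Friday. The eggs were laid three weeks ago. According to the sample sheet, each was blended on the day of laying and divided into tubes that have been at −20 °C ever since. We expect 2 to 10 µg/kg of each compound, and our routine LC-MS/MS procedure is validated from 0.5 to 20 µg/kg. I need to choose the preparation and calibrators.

The three-week wait makes me ask whether the expected concentrations still apply. They would be doubtful if the eggs had been in a refrigerator, where a month can take away more than half of the parent and roughly three quarters of the metabolite. My weakest samples could then be approaching the quantification limit, and deuterated standards added during extraction would do nothing to reveal why.

These tubes, though, went to −20 °C on the laying day and stayed there. Both compounds hold for a month at that temperature. Three weeks falls within that period, and there has been no thawing along the way. I can plan around the original 2 to 10 µg/kg.

I will thaw one tube per egg, add the internal standards and use our ordinary extraction. Matrix-matched calibrators from 0.5 to 20 µg/kg bracket the expected values comfortably, so I have no reason to add a concentration step. Provided the usual blanks and controls pass, Friday's report will give the concentrations as measured, along with the storage time and temperature.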